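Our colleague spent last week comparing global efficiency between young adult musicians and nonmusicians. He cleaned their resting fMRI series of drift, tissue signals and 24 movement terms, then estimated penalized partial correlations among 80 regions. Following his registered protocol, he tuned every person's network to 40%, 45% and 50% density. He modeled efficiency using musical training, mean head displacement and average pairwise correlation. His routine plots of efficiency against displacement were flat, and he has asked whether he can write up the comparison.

Review: He can go ahead. The concern with graphical lasso arises when people differ in movement and their networks retain about 5–25% of possible edges. In that range, graph metrics tend to track motion despite ordinary cleaning. Adding a global signal node does not alter this, so one would regress that signal from each region and fit the residuals.

His sparsest network retains 40% of its edges. At such densities, graphical lasso alone shows little sensitivity to motion. The boundary is approximate and thinly documented, which makes his own flat plots a useful confirmation. There is no reason to rebuild the analysis around global regression, which can itself distort a group contrast.

He should keep the model efficiency ~ training + mean displacement + mean connectivity and report the training coefficient with its confidence interval at each of the three registered densities. The displacement plots belong in the supplement, together with a summary of movement in each group. His conclusions should be stated for the dense networks he examined.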